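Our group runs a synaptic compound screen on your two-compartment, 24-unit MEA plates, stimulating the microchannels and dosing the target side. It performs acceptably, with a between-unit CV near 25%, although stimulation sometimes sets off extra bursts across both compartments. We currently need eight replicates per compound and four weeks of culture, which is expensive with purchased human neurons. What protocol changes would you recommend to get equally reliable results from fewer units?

I would first eliminate the stimulus-triggered bursts, then normalize each unit to its own baseline. Microchannel stimulation also sends spikes backwards into the source compartment, where they can start bursts that drive the target again, probably adding to your variability.

- Block source-side reverberation with 10 µM NBQX and 50 µM D-AP5 in that compartment only. The axons remain excitable and still release transmitter onto the target. Avoid TTX, which may reach and block the stimulated axons even against a counterflow. Keep the target's fluid level about 2 mm higher, and verify isolation with a dye and a preserved early response. Wait 20 minutes and confirm that source bursts have stopped before taking the baseline, since target dynamics can shift.
- Set the stimulus for each unit from an input-output curve, aiming for about half the maximal early response. Average 30 to 50 pulses at 0.1 Hz.
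- Count spikes in a fixed early window, initially about 3 to 20 ms, and exclude trials that start during a burst. If the target still reverberates, raise magnesium to 2 to 4 mM, unless you need to detect NMDA receptor effects.
- Record before and after dosing, allowing equal settling times, and spread vehicle controls across the plate. End with target-side NBQX and AP5 to identify any nonsynaptic spikes.

Replicate requirements scale with the square of the CV, so matching your present precision takes about 21% for six units or 17.5% for four. Before changing anything, reanalyse existing recordings with the early window and any available baselines to see how close you already get.

Then run one plate comparing the old and new protocols, each with vehicle and a partially effective reference dose, at six units per group. Confirm on a second thaw before cutting replicates, checking effect size as well as CV, because bursts may have amplified your drug responses.

If variability stays high, cumulative dosing at three or four concentrations per unit still saves cells, provided you include time-matched vehicle controls. Keep the four weeks for now, since immature synapses could cancel the gain, and test three weeks with astrocyte support separately.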